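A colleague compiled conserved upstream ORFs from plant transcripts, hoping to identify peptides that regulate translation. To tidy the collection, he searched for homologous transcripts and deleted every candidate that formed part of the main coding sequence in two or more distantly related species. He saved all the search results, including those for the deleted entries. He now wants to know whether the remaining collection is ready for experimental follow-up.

He should revisit the deletions, because his rule discards real regulators. Their splice variants can leave roughly a quarter of homologous transcripts fused, even across distant lineages. For each candidate with at least ten transcripts, he should divide the fused count by the total of fused and separate hits. He should set aside values of 0.3 or more, after checking that known plant regulators survive that threshold. Candidates just below it could be regulators, protein segments or both, so he should flag them as ambiguous and keep them available for testing.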